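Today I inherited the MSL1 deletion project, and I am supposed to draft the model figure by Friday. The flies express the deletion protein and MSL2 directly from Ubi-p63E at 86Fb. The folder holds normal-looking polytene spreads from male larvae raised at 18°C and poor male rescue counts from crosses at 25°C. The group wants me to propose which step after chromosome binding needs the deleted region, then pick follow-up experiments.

I should get localization and rescue at one temperature before drawing any model. Protein made from Ubi-p63E can be more abundant at 18°C than at 25°C, although my GAL4 habits suggest the reverse. Surplus protein could let a poor binder coat the X, and I would then be inventing a downstream role to explain a binding defect.

I will raise the deletion and its full-length control at both temperatures with equal copy numbers. I will blot male third-instar glands for MSL1 and MSL2, alongside wild-type males and a twofold dilution series. For each protein, R is the loading-normalized signal at 18°C divided by that at 25°C. A confidence interval for log R above zero across independent rearings would support an increase. I need my own estimate, since the evidence covers one genotype and gives no reliable size.

The deciding experiment is spreads at 25°C. If binding fails there, the follow-ups should address targeting. If binding holds while males still die, a later step becomes a reasonable proposal.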